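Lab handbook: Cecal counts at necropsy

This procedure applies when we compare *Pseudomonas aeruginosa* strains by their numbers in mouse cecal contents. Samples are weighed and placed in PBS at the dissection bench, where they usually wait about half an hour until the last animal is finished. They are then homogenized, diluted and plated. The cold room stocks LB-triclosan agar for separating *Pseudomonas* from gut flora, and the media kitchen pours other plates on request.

1. Order Vogel–Bonner minimal agar without triclosan for these samples. After the wait in PBS, viable cells can fail to grow on LB-triclosan.
2. If triclosan is required, collect, homogenize and dilute in cool LB broth instead, and plate promptly. This avoids PBS while limiting growth.
3. Never rescale old PBS-triclosan counts. Losses differ among strains, and apparently with plating density, so they can imitate colonization differences.
4. Confirm that each strain, handled like a sample, gives similar selective and plain LB counts. Also check spiked and unspiked cecal contents, because evidence for this material is lacking.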